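Things that are dying often stop advertising their presence. In fly larvae, a reporter of stress signalling lights up cells that have been triggered to die, but fades once death is far advanced, probably as a result of that process. Sample late, and only survivors seem to have responded. Whenever damage erodes a signal, later analysis inherits a blind spot for the worst cases.

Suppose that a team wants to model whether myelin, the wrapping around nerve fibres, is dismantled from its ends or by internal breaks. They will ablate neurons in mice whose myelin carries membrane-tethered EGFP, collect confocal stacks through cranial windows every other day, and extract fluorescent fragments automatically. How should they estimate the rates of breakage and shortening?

A dark stretch of sheath, like an unlabelled fly cell, is ambiguous. After losing its axon, a sheath can become bright pieces tethered by thin, dim membrane. Each missed tether adds a false break and removes real length, favouring the breakage model.

The fly problem is eased by timing, but this one needs different optics. Two-photon imaging detects tethers that confocal can miss, so confocal gaps probably overstate myelin loss, by an unmeasured amount. The team should acquire every stack with two-photon excitation at 920 nm, set thresholds on axonless sheaths, and review candidate breaks in individual slices. Only shortened ends and signal-free gaps beyond a working cutoff of about 1.5 µm should enter the rates.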